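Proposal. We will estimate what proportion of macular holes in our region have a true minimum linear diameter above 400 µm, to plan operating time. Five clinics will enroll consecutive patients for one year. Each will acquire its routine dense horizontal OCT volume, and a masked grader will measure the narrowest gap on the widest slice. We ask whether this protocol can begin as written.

Review. The sampling is thorough in position but covers only one angle. However tightly parallel sections are packed, they understate a shape whose long axis runs across them, and more specimens will not cancel a one-sided error.

Here, oblique oval holes just above 400 µm will be counted below it, so the survey will underestimate the demand from large holes.

I recommend one amendment before starting. The diameter is the narrowest gap in the widest meridian, and in most holes that meridian is not horizontal. Add about 24 manually centered radial sections, and classify each hole from the widest. Where a clinic cannot do this, flag readings just under 400 µm as possibly large. The standard raster offset of 45 to 50 µm is probably too big for dense volumes, so estimate your own from eyes scanned both ways.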